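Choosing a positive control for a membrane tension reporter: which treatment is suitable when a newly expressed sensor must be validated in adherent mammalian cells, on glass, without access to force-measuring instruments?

Use an acute hypotonic shock, starting with a drop from about 300 to 150 mOsm. It raises plasma membrane tension in many adherent cells, is reversible and needs only a pipette.

Record a two-minute baseline in HEPES-buffered imaging medium, gently add an equal volume of prewarmed water containing matching calcium and magnesium, and image every 5 to 10 seconds for ten minutes. Expect the largest response in the first few minutes, before volume regulation reduces it. Then restore isotonic medium to check reversal.

Some cells buffer half-strength medium with no detectable tension rise, probably through spare membrane and volume regulation, so a flat trace needn't mean a failed sensor. The threshold is uncertain and varies, so check yours by also adding two and three volumes, giving about 100 and 75 mOsm. Use the mildest dose that gives a reproducible, reversible response.

Include an isotonic mock addition and, if available, a tension-insensitive version of the sensor. Swelling changes ionic strength, crowding and focus, all of which can alter fluorescence, so use a ratio or lifetime readout where possible. A cleaner version is to start in half-strength saline (quarter-strength for the strongest shock) made isotonic with mannitol, then remove only the mannitol.

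Adding 150 to 200 mM sorbitol to normal medium is a useful opposite control and should reverse the sign of the response. Flipper-TR offers a comparison in parallel dishes if you have lifetime imaging, although it also senses lipid composition. Stretching avoids osmotic artefacts but requires an elastic substrate. These tests establish responsiveness and direction, while absolute tension would need a force calibration.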